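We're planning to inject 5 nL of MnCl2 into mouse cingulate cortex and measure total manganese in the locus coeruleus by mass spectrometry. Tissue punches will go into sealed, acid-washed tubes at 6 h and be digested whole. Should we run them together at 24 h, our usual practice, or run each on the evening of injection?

A next-day measurement raises the possibility that an early effect will have vanished. After gene deletion in mouse testes, for instance, affected cells die off, leaving late samples looking deceptively normal. Such losses need a way out of the sampled material. In a living mouse, the locus coeruleus enhances on MRI by 6 h and fades by 24 h despite its distance, probably through clearance as the source empties. Nearer pallidal and nigral targets keep gaining.

Your tissue, however, leaves the animal at 6 h. Manganese cannot escape the tube, and you digest everything inside. Run the samples together at 24 h against one calibration, and report them as 6 h tissue contents.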